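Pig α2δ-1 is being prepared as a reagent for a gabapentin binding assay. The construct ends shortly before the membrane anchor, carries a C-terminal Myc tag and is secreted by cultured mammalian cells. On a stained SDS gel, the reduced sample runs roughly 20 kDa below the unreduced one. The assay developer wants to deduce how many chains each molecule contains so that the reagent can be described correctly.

Let A and D be the masses of the α2 and δ portions, including sugars and tags. Before reduction, either form weighs approximately A + D.

If only disulphides join the portions, reduction leaves a large species of mass A without Myc. If a peptide bond also joins them, it leaves A + D with Myc. The true loss is thus either D or nearly zero. Estimate D from the construct, allowing extra for glycan.

A gel, however, reports mobility, which also depends on shape and detergent binding:

Apparent drop = true loss + change in migration error.

One might assume that reduction can only slow a single chain. Yet for soluble human α2δ-1, the last term alone can produce a drop of about 20 kDa. The equation therefore cannot be solved from band positions.

Instead, measure the true loss by MALDI-TOF of desalted reduced and unreduced aliquots, and locate Myc by blotting. Negligible loss with Myc in the reduced main band means mostly one chain. Resolve disagreement by repeating with denaturing reduction.

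Similar porcine constructs are largely uncleaved, but the evidence covers few designs, so test this one.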